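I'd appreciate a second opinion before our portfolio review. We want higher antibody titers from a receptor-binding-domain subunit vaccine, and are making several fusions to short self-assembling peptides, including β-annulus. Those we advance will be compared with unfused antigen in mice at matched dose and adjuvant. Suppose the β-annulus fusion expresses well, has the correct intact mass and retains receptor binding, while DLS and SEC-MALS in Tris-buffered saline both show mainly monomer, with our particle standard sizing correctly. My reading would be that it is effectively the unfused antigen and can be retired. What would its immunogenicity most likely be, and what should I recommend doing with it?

Is the construct simply broken? That seems unlikely. The intact mass shows the peptide is present, and receptor binding shows the domain is folded. Did the instruments miss particles? The standard sized correctly and two methods agree. I accept that it is mainly monomer in Tris-buffered saline.

Does that make it the same as unfused antigen in a mouse? Here I hesitate. The β-annulus peptide comes from a plant virus capsid, and its assembly depends on concentration and conditions. SEC dilutes the sample, and DLS reports only on the solution in the cuvette. A stable particle standard says nothing about a weak, reversible assembly.

What changes on immunization? The antigen meets adjuvant, which may concentrate it on a surface or in a depot. It then enters crowded tissue and is captured on cells. The fusion can associate through its peptide in those places, while the unfused domain cannot. Matching dose and adjuvant does not remove that difference.

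Would it need complete particles to benefit? Probably not. Monomeric receptor-binding domain is a weak immunogen, and even small oligomers can improve B cell activation. A mainly monomeric sample may already contain a few. The peptide might also add T cell help, though that is less certain for so short a sequence. Could it do harm instead? Retained receptor binding argues against masking of the key surface, and a small tag offers little to distract antibodies.

So I expect titers at least comparable to unfused antigen, and I lean toward higher. My confidence in a gain is moderate, and I cannot estimate its size. I am much surer that these sizing data cannot establish equivalence.

I would recommend keeping the β-annulus fusion in the planned mouse comparison. Describe it at the review as mainly monomeric in buffer, with immunogenicity untested, and let binding and neutralizing titers decide whether it is retired.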